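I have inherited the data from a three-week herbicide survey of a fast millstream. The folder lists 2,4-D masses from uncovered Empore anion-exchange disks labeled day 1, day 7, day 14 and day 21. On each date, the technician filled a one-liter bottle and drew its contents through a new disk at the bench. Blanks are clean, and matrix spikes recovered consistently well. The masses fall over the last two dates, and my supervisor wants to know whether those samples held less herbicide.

A hurried verdict that the late disks had deteriorated would throw away good measurements. I would suspect that if bare disks had stayed in the current, where they can start failing physically after a week or so and become awkward even to process. That lifetime is only a rough guide, which I would check with spares. For immersion, I would limit bare disks to one to four days and otherwise calibrate membrane-covered ones, remembering that these too can be halfway to equilibrium in six days.

Here, though, the labels are bottle collection dates. Each disk met its water once, briefly, in the laboratory. The day 21 disk had no more wear than the day 1 disk, and there is no uptake rate to estimate.

I will do the ordinary calculation, dividing each mass by the one liter extracted and treating recovery the same way throughout. If the decrease exceeds our analytical uncertainty, I will tell my supervisor that the later samples contained less 2,4-D. Each value will be reported as the concentration at the time of collection.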